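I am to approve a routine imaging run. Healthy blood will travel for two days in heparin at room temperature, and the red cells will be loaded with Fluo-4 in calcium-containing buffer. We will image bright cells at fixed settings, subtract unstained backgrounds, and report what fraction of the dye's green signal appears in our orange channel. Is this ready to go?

Two warm days catch my attention, because living material keeps reacting while it waits. Troponin soaked into heart muscle overnight can gain phosphate, probably from leftover enzymes. Red cells in warm heparin can likewise drift, reading high for calcium, probably as their fuel runs out. Reports differ, so for a resting calcium measurement I would ship in citrate-phosphate-dextrose-adenine at 4°C and check against fresh blood.

But that drift misleads only if my answer depends on how much calcium the cells originally held. I want a ratio between two channels, set by the dye's emission spectrum and our optics. Extra calcium brightens the dye proportionally in both, so it cancels. These cells may well gain calcium and still give the same fraction. I'll approve the run as written, with heparin and ordinary shipping.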